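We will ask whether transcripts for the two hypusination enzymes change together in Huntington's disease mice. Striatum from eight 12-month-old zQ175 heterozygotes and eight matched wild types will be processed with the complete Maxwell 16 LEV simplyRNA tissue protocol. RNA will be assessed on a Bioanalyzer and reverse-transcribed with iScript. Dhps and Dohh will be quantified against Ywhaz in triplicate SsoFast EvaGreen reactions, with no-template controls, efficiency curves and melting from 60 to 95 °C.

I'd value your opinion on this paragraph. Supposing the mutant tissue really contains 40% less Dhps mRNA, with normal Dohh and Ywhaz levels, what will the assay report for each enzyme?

EvaGreen reports any double-stranded product, so amplified genomic DNA could add to both genotypes and shrink a real difference. However, the complete simplyRNA protocol includes DNase I digestion, and traces surviving it should be negligible beside cDNA from these routinely expressed genes. Efficiency curves and melting profiles cover amplification performance, and Ywhaz is a valid reference because it is unchanged.

The paragraph is sound. The assay should report Dhps at about 0.6 times the wild-type level, a normalised delay of roughly 0.74 cycles at full efficiency, and Dohh at about 1.0, with some scatter between mice. The two transcripts would therefore be seen not to change together.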